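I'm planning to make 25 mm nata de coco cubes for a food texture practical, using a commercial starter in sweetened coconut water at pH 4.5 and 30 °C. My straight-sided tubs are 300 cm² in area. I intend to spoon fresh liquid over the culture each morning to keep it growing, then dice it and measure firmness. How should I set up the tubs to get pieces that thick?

Think first about what keeps the mat in position when you add liquid. A raft that grows where liquid meets air can be swamped as it becomes heavier. The organisms then colonise the fresh surface, and their new raft need not join the old one.

Your morning spoonfuls could do this repeatedly, giving you cubes that fall into slices. It happens with Komagataeibacter xylinus in laboratory medium even at about 1 mm of feed a day, so being sparing is no guarantee. With your starter and coconut water, it is a suspicion worth testing.

I would give the first mat something to grow into. Suspend food-grade woven stainless mesh from the rim, level and unable to move, and fill with inoculated liquid just to the mesh. Wait for a mat to form in it, then add about 30 mL daily, equal to 1 mm in your tubs. Leave the mesh there until harvest.

Start with openings near 1 mm. In the laboratory system, that size holds and still peels well, while about 0.2 mm never takes hold and 2 mm keeps more of the crop. Before making the class batch, try a size on each side of 1 mm too, along with an identically fed tub without mesh. Cut each mat vertically and push it sideways. Choose the arrangement whose layers stay bonded with the least cellulose left behind.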